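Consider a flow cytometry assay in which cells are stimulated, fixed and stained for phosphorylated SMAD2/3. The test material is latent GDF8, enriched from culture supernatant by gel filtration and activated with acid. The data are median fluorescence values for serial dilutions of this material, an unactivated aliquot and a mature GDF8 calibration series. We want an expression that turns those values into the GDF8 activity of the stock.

Start with what the cells sense. GDF8, activins and TGFβ all cause SMAD2/3 phosphorylation, and gel filtration leaves host proteins in the sample. Let G be the stock's GDF8 activity after acid and B its other activity, both in GDF8 equivalents. If they add, fluorescence at dilution factor d is

F = f((G + B)/d),

where f is the calibration curve. Ordinary interpolation therefore returns G + B. Dilution scales both terms together, and if both are latent, both vanish in the unactivated aliquot. Neither control separates them.

We need something that removes G alone. GASP1 selectively blocks GDF8 and GDF11, so in its presence F′ = f(B/d). Hence

G = d × [f⁻¹(F) − f⁻¹(F′)].

Since f is nonlinear, conversion must precede subtraction. The procedure follows from these assumptions.

1. Obtain B independently by purifying empty-vector supernatant with the same starting volume, fractions and concentration factor.
2. Keep sample, mock and buffer at pH 2.5 for an hour, then neutralize. Save untreated portions.
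3. Measure each below saturation, with and without 100 nM GASP1. Verify that GASP1 abolishes the response to a similar dose of calibrator, then calculate G.
4. Test additivity. G should be constant across dilutions, and calibrator added to activated mock should be recovered.
5. Check that the resistant activity approximates the activated mock. An active mock with inactive buffer implicates the medium. If B dominates, purify further.
6. Bypass acid by giving latent complex to cells transfected the previous day with its activating protease, TLL2. Include mock, GASP1 and cells lacking TLL2. Expect blockable signalling, though the activation efficiency may differ.

Evidence about B is limited, and latent TGFβ is only a candidate source. B may well be the smaller term, but it matters more when expression is poor, so measure it in every preparation. Report G as GASP1-sensitive activity. It does not give the mass released, since active ligand can stay attached to its prodomain.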